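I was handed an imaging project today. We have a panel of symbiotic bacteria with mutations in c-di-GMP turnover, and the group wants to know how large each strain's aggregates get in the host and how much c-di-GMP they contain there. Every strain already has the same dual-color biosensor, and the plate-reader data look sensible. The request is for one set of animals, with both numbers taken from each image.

My worry is that the highest strain will express the most reporter. If that disturbs its clustering in the host, I lose both numbers, and the plate reader wouldn't have warned me. I need a GFP-only version of each strain, constitutively labeled, in its own animals at the same dose and time point. Those will supply all my morphology. I'll hold the sensor animals against them for area, count and compactness, brightest strain first. Our sensor may be harmless, but I'll quote host c-di-GMP only for strains that match.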